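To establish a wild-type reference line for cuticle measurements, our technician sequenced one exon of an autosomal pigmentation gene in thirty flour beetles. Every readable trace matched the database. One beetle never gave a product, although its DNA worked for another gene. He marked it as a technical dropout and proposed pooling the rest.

A sequencing trace reports only the chromosomes that amplified. A beetle with one copy deleted therefore reads as wild type, and the dropout may lack both copies. Retest it at this exon and a neighboring one, alongside an unlinked control. Before pooling, measure the exon in every breeder by validated quantitative PCR against a single-copy autosomal gene. Keep virgin beetles with ratios near 1 and exclude those near 0.5. Removing only the dropout could leave many carriers, whose offspring would put mutants into the reference line.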